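I could easily have mistaken a lamin's normal position and mobility for proof of normal assembly. These proteins build the lining of the nucleus, but a lipid tether can keep a badly assembling mutant there too, so both observations mislead together.

My other reading concerned nematodes that still learn an odour with one neuron type silenced, yet barely learn when it is silenced along with others. Compensation is the probable reason, although the narrower silencing may simply be weaker. The common thread is a backup making a working part seem idle.

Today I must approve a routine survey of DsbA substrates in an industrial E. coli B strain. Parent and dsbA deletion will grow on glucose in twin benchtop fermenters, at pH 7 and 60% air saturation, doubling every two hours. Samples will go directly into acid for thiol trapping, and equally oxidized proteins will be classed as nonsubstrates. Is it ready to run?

Not quite, because it infers an unused pathway from an unchanged product, which any adequate backup would also give. DsbA corresponds to the silenced neuron, and the oxygen supply may act as the tether. In shaken cultures, some substrates gain disulfides without DsbA, probably from air. I suspect the same in these vessels, where slow growth allows extra time. Matching the fermenters would not prevent false negatives.

I can't mutate this backup away as I could a tether, so the growth conditions must change. Beside the aerated pair, I'll grow both strains from thin inocula in 15 mL screw-cap tubes, filled completely and kept sealed until acid trapping. Since that also alters metabolism, I'll compare parent with mutant within each condition. If my suspicion holds, the known substrate OmpA should differ far more between strains in the tubes.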